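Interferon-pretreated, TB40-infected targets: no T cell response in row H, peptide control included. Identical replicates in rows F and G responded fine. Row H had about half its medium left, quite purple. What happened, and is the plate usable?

Row H almost certainly suffered edge evaporation. Losing half the volume roughly doubles the salt concentration, and purple phenol red means the medium was alkaline. Either can stop T cells responding, which explains the failed peptide control. Since only that side dried, check for a lifted lid or an edge facing the incubator fan.

The plate is probably usable. Exclude all of row H as a technical failure, record why, and report F and G as duplicates, provided their volumes and colour were normal and their negative controls were clean. Check row A and columns 1 and 12 too, because milder evaporation can concentrate cytokines and inflate readings. Repeat any comparison that depended on row H alone or needs triplicates.

For the next plate:

1. Use the inner 60 wells and fill the perimeter with 200 microlitres of sterile PBS.
2. Culture in 200 microlitres per well, with the lid fully seated.
3. Top up the incubator water tray and keep the plate away from the fan and door.
4. Check volumes at each step, since pretreatment, infection and coculture add up to several days of drying.

If you need all 96 wells, use a loosely covered humidified box and spread the replicates across the plate.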